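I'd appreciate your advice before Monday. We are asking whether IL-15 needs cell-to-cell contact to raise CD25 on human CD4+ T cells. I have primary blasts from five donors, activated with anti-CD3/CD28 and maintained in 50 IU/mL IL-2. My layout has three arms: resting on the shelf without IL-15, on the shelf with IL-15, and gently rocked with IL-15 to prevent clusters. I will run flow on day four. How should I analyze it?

Add a fourth arm first: rocked without IL-15. I expect rocking to pull down both CD25 and ICAM-1, even on blasts kept in IL-2. Your rocked cells could respond fully from that lower starting level and still look unresponsive beside the shelf control.

Seed all four arms from each donor's single pool, using the same plate format, density and volume. Stain both markers on days zero, two and four. Frequencies can hide a loss of brightness, so also take median intensity from the entire live singlet gate.

For each donor and marker, work out three values:

- The baseline shift is log2(rocked untreated / shelf untreated).
- The shelf response is log2(shelf IL-15 / shelf untreated).
- The rocked response is log2(rocked IL-15 / rocked untreated).

Inspect the shift first, because support for it is modest and not consistent across labs. Then compare the two responses.

Confirm that rocking dispersed the cells without killing them. A weaker response could reflect motion, contact and activation together, so follow it up with LFA-1 blockade on the shelf.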